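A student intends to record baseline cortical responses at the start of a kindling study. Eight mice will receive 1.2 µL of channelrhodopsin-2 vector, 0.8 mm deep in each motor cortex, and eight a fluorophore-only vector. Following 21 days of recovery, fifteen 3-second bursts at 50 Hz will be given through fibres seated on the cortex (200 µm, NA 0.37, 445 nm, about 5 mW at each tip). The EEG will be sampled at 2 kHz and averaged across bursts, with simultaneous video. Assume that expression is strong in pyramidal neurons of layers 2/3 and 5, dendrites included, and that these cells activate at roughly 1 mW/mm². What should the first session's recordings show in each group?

The channelrhodopsin mice should show clear EEG responses locked to the light, usually largest at burst onset and settling into a smaller 50 Hz oscillation that ends with the burst. Video may show accompanying limb or head movements, but sustained afterdischarges and seizures should be rare or absent before kindling. Fluorophore-only mice should show ordinary background EEG, with at most a small light artefact.

Blue light is strongly scattered and absorbed in cortex, so does enough reach the cells? The fibre face is about 0.03 mm², giving roughly 160 mW/mm² at the tip, or 160 times threshold. As a rough estimate, several percent remains at 0.4 mm and around one percent at 0.8 mm. Layer 2/3 is therefore comfortably above threshold. The deepest layer 5 cell bodies may be marginal, but their opsin-bearing apical dendrites rise into bright light, and they also receive excitation from layer 2/3. Attenuation will not prevent a robust population response, which 2 kHz sampling and averaging over fifteen bursts should resolve well.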